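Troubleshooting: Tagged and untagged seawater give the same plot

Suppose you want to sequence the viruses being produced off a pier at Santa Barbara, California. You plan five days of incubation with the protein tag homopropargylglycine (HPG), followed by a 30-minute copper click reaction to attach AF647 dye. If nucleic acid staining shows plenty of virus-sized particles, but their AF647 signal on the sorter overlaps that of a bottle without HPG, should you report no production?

An overlap at this stage does not show that production is absent. In Pacific coastal seawater, a half-hour reaction can leave newly made viruses buried in noise. Six hours raises their fluorescence and reduces background, and their DNA can still be amplified and sequenced.

Repeat the labeling for six hours on washed concentrate from both bottles. Each 250 µL reaction needs 0.1 µM AF647-picolyl-azide, 0.5 mM CuSO₄, 2.5 mM of the copper ligand THPTA, and 25 mM each of aminoguanidine and sodium ascorbate. Use fresh solutions purged with argon, and keep the tubes shut, dark and at room temperature.

Afterward, wash and counterstain with SYBR Gold. Plot AF647 against side scatter and draw a new threshold from the six-hour untagged sample, since the old threshold reflects a different background.

Should the plots still coincide, check that cells took up HPG, that the reagents were fresh and that free dye washed out. Once a population stands above the control, verify both stains under the microscope and sort it for sequencing.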